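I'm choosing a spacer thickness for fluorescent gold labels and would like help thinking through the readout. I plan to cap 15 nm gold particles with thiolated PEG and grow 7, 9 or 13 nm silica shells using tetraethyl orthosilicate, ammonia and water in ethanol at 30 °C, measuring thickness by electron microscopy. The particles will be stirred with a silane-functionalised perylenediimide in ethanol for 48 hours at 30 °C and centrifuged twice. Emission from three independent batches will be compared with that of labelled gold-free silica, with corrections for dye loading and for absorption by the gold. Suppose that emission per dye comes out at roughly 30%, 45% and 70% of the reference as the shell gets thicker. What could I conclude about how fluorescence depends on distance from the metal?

Your interpretation depends on the dye sitting at the shell surface, so I would first consider whether it could get inside. Time offers little protection, since free diffusion covers 10 nm in under a microsecond and you allow 48 hours. Size and reactivity offer much more. Pores in this kind of silica are typically around a nanometre or less, whereas the substituted dye is roughly 1 by 2–3 nm and tends to anchor to the silanols it meets first. Labelling in ethanol also avoids the etching that opens thin shells in water. For penetration alone to explain your numbers, about 70% of the dye would have to reach strongly quenching depths in the thinnest shell and 30% in the thickest, which is unlikely with continuous shells.

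Dye crowding is the other candidate, because dividing by loading does not correct self-quenching. Your particles are 29, 33 and 41 nm across, with areas of roughly 2,600, 3,400 and 5,300 square nanometres. Equal dye per particle would thus double the density on the smallest relative to the largest. However, grafting under the same conditions should give broadly similar coverage, and your loading measurements and the dye's vibronic band ratios can confirm this.

The magnitudes also suit quenching by the metal. A 15 nm gold sphere absorbs far more than it scatters, and its field enhancement is modest at these gaps, so energy loss should dominate over roughly 10 nm, as your values imply.

You could reasonably conclude that gold quenches the dye less as separation increases, by about 70%, 55% and 30%, with half the emission recovered near 10 nm of silica. The linker and shell variation add roughly a nanometre or two of uncertainty, and three points will not establish a particular distance law. Choose 13 nm for the brightest emission per dye among these, recognising that some quenching remains.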